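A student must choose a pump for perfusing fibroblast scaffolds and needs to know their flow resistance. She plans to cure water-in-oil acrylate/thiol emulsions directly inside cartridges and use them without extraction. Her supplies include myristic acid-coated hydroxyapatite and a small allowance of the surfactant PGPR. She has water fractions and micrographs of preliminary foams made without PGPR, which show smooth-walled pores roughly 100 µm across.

**1. Can she size the pump from pore diameter and water fraction?**

She cannot, because liquid travels through windows between pores, and particles alone tend to give closed ones. Simply including PGPR does not guarantee windows. Blended with particles at the start, it can prevent stable emulsification, probably through altered wettability. Added after all the water, a low dose can leave the walls intact. Her pump choice therefore depends on getting the addition order right.

**2. How should she prepare the cartridges?**

She should introduce diluted PGPR between the second and third water portions, when particles are presumably anchored but fresh interface is still to come.

She starts with oil of about 6–7 cP and sieved particles near 50 nm. Their coating should be 17–38 µmol/m², calculated as 10⁶ × f/(M × A). Here f is fractional thermogravimetric loss at 200–600 °C, M is the acid's molar mass in g/mol, and A is specific surface area in m²/g.

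She disperses initiator and 8.5 wt% particles in the monomers for 2.5 minutes at 2,500 rpm in a centrifugal mixer. In another vial, she combines PGPR (2.5 wt% of monomer) with an equal mass of the formulation's thiol. She splits 1% w/v calcium chloride, about 68% of final volume, three ways.

Because centrifugal mixing may not emulsify the water, she hand-shakes each of the first two portions in 25-second bursts. She adds the PGPR, shakes in the last portion until uniform, fills the cartridges and cures them.

**3. What must she verify before ordering?**

This sequence has not worked uniformly across laboratories, so she should compare it with initial and final addition at matched dose. She should seek windows by electron microscopy, stain mineral with alizarin red, and test cells on unextracted foam. After adjusting each stabilizer separately, she measures pressure drop against flow through the most open foam that cells tolerate. That measurement determines the pump.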